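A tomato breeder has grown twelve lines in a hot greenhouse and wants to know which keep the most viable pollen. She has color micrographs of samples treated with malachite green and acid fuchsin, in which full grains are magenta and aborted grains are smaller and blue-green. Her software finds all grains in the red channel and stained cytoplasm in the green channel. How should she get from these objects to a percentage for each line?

A quick count with one size limit could credit a line with viable grains that do not exist. To see why, follow what enters each channel.

1. Suppose the images hold V viable and A aborted grains. The desired percentage is P = 100 × V / (V + A).
2. Both kinds appear in red. The red count is R = V + A, provided the minimum area is low enough to admit the small aborted grains.
3. Green records stained cytoplasm wherever it lies. Viable grains can carry small fuchsin-positive blobs, probably cytoplasm forced out during staining, which do not register in red. If the low minimum admits f blobs per viable grain, the green count is G = V × (1 + f).
4. The reported value is therefore 100 × G / R = P × (1 + f). If f were 0.2, a line at 50% would read 60% and overtake a blob-free line at 55%.
5. Sample size is absent from that expression. More images only make the wrong value more precise, and because f can depend on genotype, it need not cancel between lines.
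6. To recover P, she must bring f to zero without losing grains. Raising both minimums would discard aborted grains from R and inflate the ratio again. Raising only the green minimum is safe as long as every viable grain passes.

She should therefore measure hand-identified aborted grains, viable grains and blobs across the lines. She sets the red minimum below the smallest aborted grain and the green minimum just below the smallest viable grain in the smallest-grained line. She then sums counts over about 1,000 grains per sample and calculates 100 × G / R.

This argument assumes that blobs are smaller than viable grains. If their sizes overlap, she should count manually. Blobs are known from grapevine, so their importance in tomato needs checking through overlays, recounts at both green minimums and hand counts within each line. The result describes staining and does not prove germination.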